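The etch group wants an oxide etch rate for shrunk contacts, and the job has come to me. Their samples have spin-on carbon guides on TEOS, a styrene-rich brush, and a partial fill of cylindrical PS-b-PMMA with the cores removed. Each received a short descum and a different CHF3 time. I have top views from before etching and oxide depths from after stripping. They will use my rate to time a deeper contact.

Dividing depth by CHF3 time could give a falsely low rate, because the clock may have started long before the plasma reached oxide. I might then blame narrow-hole transport for time actually spent eroding polymer.

My concern is the floor. A brush that turns the carbon PS-wetting may leave TEOS PMMA-wetting. Instead of joining the cylinder, PMMA then lines the bottom separately, and its tethered PS seals the space between. A short descum would barely dent those tens of nanometers, and the top views would look normal. A delay in the plot of depth against time would be a hint, but I need direct evidence.

First, I'll request TEM sections of a developed, unetched sibling and of one after descum. They will tell me the starting residue and whether oxide was exposed at time zero.

Second, I'll check the cause on blanket carbon and TEOS, each bare and brushed. I'll anneal a lamellar PS-b-PMMA film of 1.25 periods on them and look at the terraces optically. Given PS at the air surface, islands identify PS preference below and holes identify PMMA preference. Bare oxide supplies a PMMA-wetting control in case heat weakens the air surface's preference. PS-wetting carbon with PMMA-wetting TEOS would explain a plug.

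Third, if polymer remains, I'll replace the descum with directional oxygen lasting the starting residue thickness divided by the in-hole polymer rate, plus overetch. I must confirm that the mask left afterward can last through the deeper contact.

Fourth, I'll repeat the CHF3 series on cleared samples, strip them, and check opening, diameter and depth. The slope of depth against time is the rate to report.

If the original descum proves sufficient, the existing series stands. Either way, I'll note that a new guide size, fill or brush bake calls for a new section.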